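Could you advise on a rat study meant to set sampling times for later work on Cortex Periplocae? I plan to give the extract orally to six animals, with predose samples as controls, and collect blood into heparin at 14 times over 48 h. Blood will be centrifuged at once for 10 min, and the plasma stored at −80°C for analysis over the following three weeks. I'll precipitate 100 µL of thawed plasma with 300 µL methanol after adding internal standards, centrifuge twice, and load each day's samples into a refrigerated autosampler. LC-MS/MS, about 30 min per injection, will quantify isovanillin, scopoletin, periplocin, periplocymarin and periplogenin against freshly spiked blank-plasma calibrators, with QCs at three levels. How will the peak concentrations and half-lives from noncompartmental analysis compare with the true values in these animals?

Let's follow the molecules out of the rat. They first spend about ten minutes in blood, and then sit in plasma until frozen. This is when enzymes have their best chance. Rat plasma is rich in esterases, but the cardenolide lactone and scopoletin's coumarin ring are not typical labile esters. Periplocin loses its sugars mainly in the gut, and plasma at near-neutral pH offers little to continue that process. Isovanillin is the likeliest to suffer, since its aldehyde can be oxidized or bind reversibly to proteins, but prompt separation removes the blood cells and their enzymes.

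Next come up to three weeks at −80°C, where chemistry nearly stops, followed by one thaw. Methanol then removes most enzyme activity. The longest liquid wait is in the autosampler: our 84 or so samples need about 42 hours of injections, but daily loading limits each wait to roughly a day in cold 75% methanol. These are mild conditions for all five compounds.

How much loss would matter? A uniform 10% loss would lower the peak by 10% and leave the half-life untouched. To bias the half-life by about 10% over three halvings, we would need roughly 20% differential loss between early and late samples. That seems unlikely here. Fresh calibrators would not reveal storage losses, so we can freeze some QCs alongside the samples and reinject an extract at the end of a run.

We should therefore expect peak concentrations and half-lives close to the true values, with concentrations within roughly 15% and half-lives somewhat less precise. The usual sampling limits apply: an observed peak runs low if it falls between draws, and each half-life needs at least three quantifiable terminal points. With several draws in the first hour for isovanillin and scopoletin, the plan should serve well for choosing later sampling times.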